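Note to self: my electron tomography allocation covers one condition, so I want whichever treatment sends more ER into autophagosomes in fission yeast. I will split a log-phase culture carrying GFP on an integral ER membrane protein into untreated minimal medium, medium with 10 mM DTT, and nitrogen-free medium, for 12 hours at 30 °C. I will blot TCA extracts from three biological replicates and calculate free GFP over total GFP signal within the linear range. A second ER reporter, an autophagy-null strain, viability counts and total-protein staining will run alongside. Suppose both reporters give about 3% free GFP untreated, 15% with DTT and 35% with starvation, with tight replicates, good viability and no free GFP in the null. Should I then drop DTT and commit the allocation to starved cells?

A gap between 15% and 35% with tight replicates is too large to be blot noise, and a ratio taken within one lane, in the linear range, is insensitive to loading. Good viability and a clean null argue against GFP being released by dying cells or during extraction. Agreement between two reporters makes a quirk of one fusion protein unlikely. I would believe that both treatments induce autophagy of the ER.

Ranking them takes more. Free GFP appears only after the ER has reached the vacuole, the surrounding membrane has been broken down and proteases have cut the fusion. Are those last steps equally efficient in both cultures? DTT stresses the ER by preventing disulfide formation, and vacuolar proteases fold in the ER on their way to the vacuole. Some, including carboxypeptidase Y, need disulfides to do so. Twelve hours in 10 mM DTT could therefore leave the vacuole short of working enzymes, whereas nitrogen starvation tends to increase its degradative capacity.

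In that case, ER delivered under DTT would sit in the vacuole with its reporter intact, and I would score it as never having been engulfed. If only a third of the delivered reporter were cleaved, my 15% would represent 45% delivery, enough to overtake starvation if cleavage there were nearly complete. Both reporters depend on the same proteases, so they would agree on the wrong answer. The null would be blank either way, and cells can remain viable with sluggish vacuoles.

Starvation may well be the real winner, but I cannot tell how large this bias is, and I have only one allocation. Fortunately, GFP can be seen in the vacuole whether or not it has been cut from its partner, although acidity dims it and makes the comparison approximate.

I won't drop DTT on this blot. I will first repeat the treatments in a strain lacking the vacuolar proteases Isp6 and Psp3, so that cargo persists in both, and image the vacuolar fraction of GFP with pH equalized. Whichever treatment delivers more gets the tomography time.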